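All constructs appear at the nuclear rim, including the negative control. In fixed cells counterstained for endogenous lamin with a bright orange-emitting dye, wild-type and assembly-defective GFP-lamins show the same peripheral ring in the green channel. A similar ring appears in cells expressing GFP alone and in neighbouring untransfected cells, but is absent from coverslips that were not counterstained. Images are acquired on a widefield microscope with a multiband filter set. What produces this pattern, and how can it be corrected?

The ring is almost certainly bleed-through from the orange lamin counterstain into the green channel. Its presence in untransfected cells shows that it is independent of GFP, and its absence without counterstaining rules out ordinary autofluorescence. Orange dyes absorb some blue light, and a multiband emission filter passes their fluorescence even while you are nominally imaging GFP. A monochrome camera cannot tell the two apart.

To confirm this, image counterstained, untransfected cells at your usual GFP settings, then repeat with a single-band GFP cube, with excitation around 470/40 nm and emission around 525/50 nm or narrower. The ring should disappear or fall sharply. That cube, or a single-band emission filter in a wheel, is also the best correction. Check that only the blue excitation is on during the GFP exposure, since switching channels sequentially does not help if the orange dye is still being excited directly.

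If you cannot change the filters, move the counterstain to a far-red dye such as Alexa Fluor 647, provided your set has that band. Diluting the counterstain five to tenfold also helps, as does using a confocal with sequential scanning and detection at about 500 to 540 nm. A ring that persists through a proper GFP filter points to a green contaminant in the staining reagents, so try fresh secondary antibody.

Existing images can be partly rescued if they are unsaturated and were taken at constant settings. Subtract background, measure the ratio of green to orange at the rim of untransfected cells, and subtract that fraction of the orange image from the green. Reacquire anything intended for publication, because subtraction is unreliable for weak rim signals.

Meanwhile, your coverslips without counterstain already show the true localisation. Wild type should form a rim, GFP alone should be diffuse, and an assembly-defective mutant should be mainly nucleoplasmic or in aggregates, although one with an intact CaaX motif may retain some real peripheral signal. Include single-colour controls in each future session.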